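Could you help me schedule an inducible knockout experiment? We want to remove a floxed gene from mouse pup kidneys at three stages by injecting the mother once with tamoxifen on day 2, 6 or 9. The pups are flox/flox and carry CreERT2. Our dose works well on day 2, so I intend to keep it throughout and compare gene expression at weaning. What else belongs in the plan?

A quick comparison could credit developmental stage for differences caused by unequal deletion. For kidney Pkd1, measured deletion through milk can fall tenfold or more across this window. Your gene needs its own check.

Pilot all three days and quantify the target itself. Comparing copies within and beyond the loxP sites may undercount, since excised circles can survive, so confirm each day by recombined-junction digital PCR, calibrated on known mixtures. For flox/flox pups, percent deletion equals 100 × junction copies/outside copies. Budget enough DNA for 100 positives at 1% or less on day 9. Attribute expression differences to stage only where deletion is comparable.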